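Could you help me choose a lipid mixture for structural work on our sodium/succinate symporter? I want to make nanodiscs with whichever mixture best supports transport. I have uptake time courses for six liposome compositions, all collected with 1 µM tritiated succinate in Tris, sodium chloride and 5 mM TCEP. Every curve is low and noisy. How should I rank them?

Hold off on ranking, because your reductant may have flattened all six curves, leaving you to compare noise. Bulky as it is, TCEP bears three carboxylates and can shut down a succinate transporter at 5 mM. Sensitivity is poorly mapped across proteins, so reassay one composition with 0, 0.5 and 5 mM TCEP and with 5 mM β-mercaptoethanol, keeping pH and cations identical. If removing TCEP revives transport, repeat all six in a condition that matches the reductant-free rate. Then rank the lipids by background-subtracted initial rate per amount of incorporated protein.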